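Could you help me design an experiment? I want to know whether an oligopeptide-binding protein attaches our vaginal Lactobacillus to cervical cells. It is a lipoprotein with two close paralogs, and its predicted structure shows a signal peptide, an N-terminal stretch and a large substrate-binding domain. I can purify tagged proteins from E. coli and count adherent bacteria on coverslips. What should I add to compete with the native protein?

Your protein has more parts than a competitor needs. To block a contact, a molecule should bind one partner and be a dead end for the other. If a spare region recognises the second partner, the molecule becomes a crosslinker, and adding more can strengthen the association.

The substrate-binding domain is your likely host-binding part, while the N-terminal stretch may let soluble protein settle back onto the lactobacilli. With both present, you could tether bacteria to the cervical cells and mistake the lack of inhibition for a lack of function. Full-length adhesins can drive counts up more than tenfold in this way.

Make the substrate-binding domain alone as your competitor, and purify the full-length protein for comparison. Don't rely on removing just the signal peptide. By flow cytometry, the fragment must bind cervical cells while giving no more signal on intact bacteria than antibody alone. Even weak bacterial binding can double adhesion, so redraw the boundaries if any remains.

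Then add fragment, full-length protein or an irrelevant protein with the bacteria for an hour. Begin at 0.1–10 µg/ml, and go higher if the fragment has not saturated the cells. Fewer bacteria with the fragment would show that it blocks sites your strain uses, possibly shared with the paralogs, and more with the full-length protein would point to bridging.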